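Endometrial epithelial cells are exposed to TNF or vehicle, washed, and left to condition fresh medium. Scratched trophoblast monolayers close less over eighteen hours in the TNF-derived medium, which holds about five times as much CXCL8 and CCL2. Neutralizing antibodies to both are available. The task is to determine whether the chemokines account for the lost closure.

Most people would first saturate both chemokines. Suppose, however, that closure rises and then falls with free chemokine, peaking near the vehicle concentration C. The treated concentration T lies on the falling side.

Blocking a fraction f leaves T(1 − f). Saturation drives this toward zero, where cells are slow again. Restoration requires T(1 − f) = C, giving f = 1 − C/T, or about four fifths here. This estimate is untested and specifies no antibody dose.

The dose must therefore come from scratches. Test zero and twofold steps from about 0.125 to 2 µg/mL, singly and jointly. Duplicate the series in vehicle medium, where slowing exposes loss of needed signal. Include IgG-matched isotypes in both media and a serum control.

With isotype closures V for vehicle and I for treated medium, the deficit is V − I. Antibody raises treated closure to A, so rescue is (A − I)/(V − I). Choose the smallest dose approaching 1 without slowing vehicle wells, and confirm around it with new batches.

The assumed curve remains unproven, so probe it with graded recombinant chemokines in vehicle medium.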